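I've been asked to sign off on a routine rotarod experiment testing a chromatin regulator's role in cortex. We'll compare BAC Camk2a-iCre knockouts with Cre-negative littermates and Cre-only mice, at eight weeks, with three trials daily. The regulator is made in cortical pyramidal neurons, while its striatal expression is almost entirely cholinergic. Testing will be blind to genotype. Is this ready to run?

Cre itself might affect performance, but the Cre-only group covers that.

What gives me pause is that we're locating a function by where a driver is supposed to act. Such reputations come from the majority of labeled cells. A small minority can recombine unremarked, and stays recombined however fleeting the expression was.

Our minority is the striatal cholinergic interneurons, which express the gene and influence movement. We could blame cortex for a deficit that starts in them.

In fact, this line isn't restricted to projection neurons. It hits about four in five of those interneurons, so with efficient deletion I should expect 80–90% fewer positive striatal nuclei, even if every cell survives. Before signing, I'll request matched knockout and littermate sections co-stained for the regulator and choline acetyltransferase, with each counted separately. If both cortex and interneurons lose the protein, we'll need a group given viral Cre in cortex before calling any deficit cortical.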